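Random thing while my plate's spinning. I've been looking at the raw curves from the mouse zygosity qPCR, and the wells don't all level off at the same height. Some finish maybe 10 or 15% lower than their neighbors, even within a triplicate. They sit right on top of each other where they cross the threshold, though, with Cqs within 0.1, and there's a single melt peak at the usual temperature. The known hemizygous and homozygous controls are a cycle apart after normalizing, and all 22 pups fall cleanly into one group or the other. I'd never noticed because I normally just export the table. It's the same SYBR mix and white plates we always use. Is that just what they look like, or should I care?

That's just what they look like. Plateau heights commonly differ by 10 or 15%, because small differences in volume, sealing, well optics and how the reaction runs out all show up at the end. Your calls come from the exponential phase, where your replicates agree within 0.1 cycles. With a single melt peak, controls a cycle apart and all 22 pups grouping cleanly, there's nothing to fix or rerun.

I'd only look closer at a well if:

- Its curve rises more slowly than its neighbors and its Cq is off too.
- It shows an extra or shifted melt peak.
- It has visibly lost volume after the run.

Keep the threshold in the straight part of the log plot, well below the plateau, and export the table as usual.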